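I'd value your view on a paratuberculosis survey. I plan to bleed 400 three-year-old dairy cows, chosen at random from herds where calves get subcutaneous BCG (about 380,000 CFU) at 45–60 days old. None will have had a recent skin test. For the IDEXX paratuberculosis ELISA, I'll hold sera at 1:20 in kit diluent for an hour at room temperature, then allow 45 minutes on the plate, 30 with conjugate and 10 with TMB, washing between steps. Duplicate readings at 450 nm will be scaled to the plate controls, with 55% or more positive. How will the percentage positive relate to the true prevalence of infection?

The BCG catches my eye, since it shares antigens with the paratuberculosis organism. Could it give you false positives? It would have to leave substantial antibody nearly three years after one small calfhood dose. BCG mainly induces cellular immunity, any antibody should have waned long ago, and there is no recent skin test to boost it. The kit diluent also contains Mycobacterium phlei extract, which absorbs much of the cross-reactive antibody. So I wouldn't adjust for vaccination.

That leaves the usual behaviour of this ELISA. Specificity is roughly 99%, but antibody appears late in infection, and in apparently healthy three-year-olds sensitivity is perhaps 15–30%. If 20% were infected and sensitivity were 25%, you would expect about 20 true positives and three false ones among 400, or around 6% positive.

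Your percentage will therefore usually understate infection, probably severalfold, unless infection is so rare that the few false positives dominate. Report it as apparent prevalence, then estimate true prevalence as (apparent prevalence + specificity − 1)/(sensitivity + specificity − 1), trying a range of sensitivities.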